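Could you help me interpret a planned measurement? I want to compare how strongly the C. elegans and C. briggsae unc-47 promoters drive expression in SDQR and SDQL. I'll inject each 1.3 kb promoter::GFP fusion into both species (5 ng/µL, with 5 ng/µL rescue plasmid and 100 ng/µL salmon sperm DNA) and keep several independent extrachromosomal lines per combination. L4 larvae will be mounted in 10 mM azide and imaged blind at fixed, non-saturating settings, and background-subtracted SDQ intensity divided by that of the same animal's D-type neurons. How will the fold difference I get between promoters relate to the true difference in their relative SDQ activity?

From an SDQ neuron's position, the measurement begins long before mounting. The cell is born in the first larval stage, inherits an array or fails to, and accumulates stable GFP over many hours. Its brightness at L4 therefore reflects promoter activity integrated over that period.

The array could distort this record. Copy number varies between lines, but SDQ and D-type neurons in one animal carry essentially the same array, so dosage largely divides out. Mitotic loss can leave individual cells dark, adding scatter, but should not favour either promoter. To create a false difference, silencing or transcription factor titration would have to affect SDQ differently from D-type neurons, and do so consistently for one promoter across independent lines. With dilute constructs in complex carrier DNA, that is unlikely to rival a severalfold difference, although it could blur a small one.

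The larva is then picked onto a pad, where azide inhibits respiration within minutes. ATP falls and the cytoplasm may acidify, dimming GFP somewhat. However, a wait of minutes is too short for altered transcription to change the mature GFP pool appreciably, and the reference neurons experience the same exposure. With prompt imaging, any remaining effect should be small and shared by both constructs.

The measured fold difference should therefore approximate the true difference in relative SDQ activity, without substantial systematic inflation or compression. It should be calculated separately for SDQR and SDQL within each host, using per-neuron reference intensities and treating lines as the replicates. It describes SDQ output relative to D-type output, as intended, and will be least precise where the weaker signal approaches background.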